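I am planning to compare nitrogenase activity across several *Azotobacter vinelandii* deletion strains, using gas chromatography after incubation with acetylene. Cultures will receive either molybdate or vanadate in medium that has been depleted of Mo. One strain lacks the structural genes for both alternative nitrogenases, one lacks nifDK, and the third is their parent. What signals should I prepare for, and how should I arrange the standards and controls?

Calibrate for parent-level ethylene and ethane from the strain lacking both alternative enzymes, including in the vanadate cultures. Treating it as a negative control could put your estimate ten to a hundred times too low. It accumulates NifDK and retains vanadium cofactor biosynthesis genes, so its remaining enzyme plausibly operates with FeV-co.

With 1 µM vanadate, plan on 1.5–2 nmol ethylene/min/mL at OD600 1 for all three strains. Allow for about 0.6% ethane from the parent and double mutant, and about twice that from ΔnifDK. With ample Mo, strains carrying nifDK should be roughly eight times faster, without detectable ethane.

Choose standards around ppm ≈ 25 × rate × OD600 × culture mL × minutes / headspace mL. Inject 50 µL for ethylene and 500 µL for ethane, and take background from cell-free vials.

Ethane will not tell you which protein is working, so add immunoblots for NifDK, VnfK and VnfG, and check residual cellular Mo by ICP-MS. These expectations have a narrow evidence base. Run a pilot that includes cultures without vanadium.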